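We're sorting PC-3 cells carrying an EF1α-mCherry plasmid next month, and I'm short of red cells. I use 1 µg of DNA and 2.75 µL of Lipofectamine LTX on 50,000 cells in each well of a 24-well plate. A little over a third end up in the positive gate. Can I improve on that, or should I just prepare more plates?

Try 0.1 µg of plasmid, still with 2.75 µL of LTX and with no carrier DNA. PC-3 reacts strongly to foreign DNA, and your present dose probably provokes defenses that curb expression. Cutting back could make most cells red, whereas extra plates would only repeat the inefficiency. The mechanism is unsettled and the evidence limited, so first compare 1, 0.5, 0.25, 0.1 and 0.05 µg in triplicate at that lipid volume. Read them at 24 and 48 hours, and choose the lowest dose that maximizes live red cells.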